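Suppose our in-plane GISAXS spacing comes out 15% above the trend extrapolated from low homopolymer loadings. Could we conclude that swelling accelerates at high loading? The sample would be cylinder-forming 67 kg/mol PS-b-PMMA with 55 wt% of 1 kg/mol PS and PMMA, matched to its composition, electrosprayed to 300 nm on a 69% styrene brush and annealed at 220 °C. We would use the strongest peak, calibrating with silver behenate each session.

Best answer: A wrong detector distance is the first thing people suspect, but your calibration covers that. The weaker link is that turning a peak into a spacing assumes an orientation, and you are changing the mixture that sets it.

A surface that orients a pure material one way need not do so once smaller molecules compete for it. Short chains have many ends for their mass, and probably accumulate at a wall, favoring whichever structure lets them reach it. Here, horizontal cylinders would let the PS matrix and its plentiful homopolymer cover the styrene-rich brush. Their dominant in-plane reflection falls near (√3/2)q*, where q* is the true primary position. Read that as q*, and 2π/q comes out about 15% too large. Your whole excess could appear with no extra swelling.

So no, you couldn't conclude that. Although a brush of about 70% styrene stands neat cylinders upright, you should expect horizontal ones with this much very short homopolymer. Follow q* upward from low loading in small steps, instead of picking the brightest peak in each pattern. If the dominant in-plane peak sits near 0.87 of the tracked value, index it as horizontal cylinders and confirm with a cross-section. Then calculate swelling from q* alone.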